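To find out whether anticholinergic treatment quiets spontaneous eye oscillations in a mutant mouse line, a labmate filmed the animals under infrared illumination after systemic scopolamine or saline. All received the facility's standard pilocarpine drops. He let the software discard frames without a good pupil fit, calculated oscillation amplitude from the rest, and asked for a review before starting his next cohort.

Count the discarded frames by group, because scopolamine may have left those pupils too dilated to fit. It blocks the sphincter receptors on which pilocarpine depends, so another muscarinic drop is a poor remedy. For the next cohort, give every mouse, controls included, brimonidine 0.2%/timolol 0.5% along with pilocarpine. Brimonidine eases the adrenergic pull that widens the pupil, and identical drops keep the comparison fair. The improvement is known only from reported use, so check diameters and frame loss in a pilot, and look for sedation, which could itself alter eye movements.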